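Sizing DNA repeats by PCR is supposed to reveal which repeat lengths a tissue contains. For very long repeats, one reaction gives convincing peaks that a second reaction may put elsewhere, possibly because only a handful of long templates amplify. Remeasuring the first product would never show this. In general, an answer's dependence on a step stays hidden until that step is varied.

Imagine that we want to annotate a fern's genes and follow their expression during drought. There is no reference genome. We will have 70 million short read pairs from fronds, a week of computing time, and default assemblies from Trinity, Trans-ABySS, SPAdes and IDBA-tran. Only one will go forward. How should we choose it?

Reducing several candidates to one invites a single quality score, whose reproducible ranking would conceal its dependence on how quality was defined. That score would be our lone PCR, and its winner our convincing peak. The resemblance is only logical: PCR peaks wander between reactions, whereas scores have fixed preferences, so we need a second kind of score.

RSEM-EVAL tends to reward completeness, letting heavy duplication and misassembly past its size penalty. TransRate tends to reward correctness and economy, letting fragmentation pass. Their rankings can be nearly opposite, so using just one could commit us in advance to a swollen assembly or a broken one. Laboratories' experiences differ, and the scores do sometimes agree, so check on the fern itself.

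Discard contigs below 200 bases and run both with identical reads. Next, use BUSCO, which searches for genes expected once each, to count complete and duplicated genes separately. Also count known proteins nearly covered by one contig, since pooling contigs hides breaks. If the scores conflict, a sensible choice is the least redundant assembly among those with similarly high full-length recovery.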